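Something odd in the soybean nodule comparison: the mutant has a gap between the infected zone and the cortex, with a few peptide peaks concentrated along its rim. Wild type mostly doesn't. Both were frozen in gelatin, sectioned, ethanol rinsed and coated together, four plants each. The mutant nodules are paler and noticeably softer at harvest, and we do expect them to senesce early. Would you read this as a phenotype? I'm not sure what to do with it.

I wouldn't call the gap a phenotype yet. My best bet is that softer, senescing tissue pulls away from the cortex during freezing, cutting, the ethanol rinse or the drying afterwards. That would reflect a real difference in fragility, but the gap needn't exist in the living nodule, and processing them together doesn't rule it out.

Be more cautious still about the rim peaks. Exposed edges often extract and ionise better, and rinsing can deposit peptides there. See whether the same peaks brighten along accidental tears, outer edges or the occasional wild type gap, and check the images without normalisation. Compare them with a gelatin only region too.

The quickest test is to halve a few fresh nodules and look under a dissecting microscope, then photograph cryosections before rinsing, while still wet and once dry. A gap in fresh tissue supports real collapse, which I'd confirm in fixed, resin embedded nodules. If it appears on cutting, try faster freezing and thicker sections or tape support. If it appears in the rinse, dry the sections thoroughly first and shorten the rinse. If it opens as the rinse dries, suspect surface tension, which can crack fragile tissue even in a desiccator. Moving sections straight from a final isopropanol rinse into a CO₂ critical point dryer avoids that stress. It's unproven for nodules, so compare gaps and peptide signal with normally dried neighbours.

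For now, exclude the gap and two or three bordering pixels, and compare intact zones with each plant as one replicate. Next harvest, include a younger time point, before the mutant softens. If those peptides still interest you, LC-MS/MS of dissected zones would test whether their abundance really differs.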